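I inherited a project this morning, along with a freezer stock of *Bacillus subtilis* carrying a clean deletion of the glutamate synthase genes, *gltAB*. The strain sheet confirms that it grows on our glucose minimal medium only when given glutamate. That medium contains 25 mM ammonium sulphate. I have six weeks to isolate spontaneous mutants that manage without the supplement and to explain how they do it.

I must put high-ammonium plates into the very first experiment. My main agar will contain glucose, 134 mM ammonium sulphate (268 mM ammonium) and 74 mM urea. Beside it I will run our house recipe, the extra ammonium alone, and the urea alone.

Merely dropping glutamate would probably leave me with bare agar. The likely replacement is aspartase running in reverse, followed by aspartate transaminase, and this needs far more ammonium than the native pathway does. I could mistake underfed mutants for absent ones.

Each plate gets about 10⁷ washed cells and at least eight days at 37°C. I will look around day three for mutants that have lost the aspartase repressor, AnsR, and keep picking afterwards. Latecomers can carry amplifications, so I need read depth as well as variant calls. Some isolates may also lack fumarase, which means that my LB needs glucose.

Should nothing appear, I will push ammonium higher, as far as the wild type tolerates, before trying more cells or serial passage. Any negative goes into my report with its concentrations attached.

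Next I will put the mutations back into the parent, individually and combined, and plot growth rate against about 0–300 mM ammonium with the wild type alongside. I expect a less efficient route that does best somewhere around 150 mM. Even if a fully rebuilt strain grows on the house recipe, that will not prove the recipe suitable for selection.

Finally, I will delete aspartase from the parent and select again on the most productive agar. If suppressors vanish, they need that route under those conditions.

I should be cautious about why the additions help. They might also allow a little parental growth, giving mutations time to arise, but that is an inference. An osmotically matched plate will let me check for an osmotic contribution.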